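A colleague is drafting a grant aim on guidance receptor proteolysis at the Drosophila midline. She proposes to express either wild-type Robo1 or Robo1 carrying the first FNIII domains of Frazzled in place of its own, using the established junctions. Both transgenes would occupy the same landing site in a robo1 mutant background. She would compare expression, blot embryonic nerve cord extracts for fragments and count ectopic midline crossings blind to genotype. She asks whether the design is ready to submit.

The design is sound. The Frazzled replacement becomes misleading when it is carried over to Robo3. In cultured cells, that chimera keeps its usual cleavage pattern, no longer detectably binds RPTP69d and fails to gain surface expression when RPTP69d is added. Its phenotypes therefore cannot be assigned to shedding alone.

Her receptor, however, is fly Robo1, the very protein that this replacement makes uncleavable, and she is keeping the established junctions. Nothing is being borrowed from a paralog, so she has no reason to add cleavage-site mapping or a new series of mutants to the aim.

Her routine controls cover what is needed. The shared landing site removes differences due to insertion position, and the wild-type transgene shows how much rescue is achievable. Comparing expression guards against mistaking a scarce protein for an inactive one, while the nerve cord blot checks cleavage in the tissue that matters. Blind counting protects the phenotype from scoring bias. She should submit the aim with the constructs as proposed.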